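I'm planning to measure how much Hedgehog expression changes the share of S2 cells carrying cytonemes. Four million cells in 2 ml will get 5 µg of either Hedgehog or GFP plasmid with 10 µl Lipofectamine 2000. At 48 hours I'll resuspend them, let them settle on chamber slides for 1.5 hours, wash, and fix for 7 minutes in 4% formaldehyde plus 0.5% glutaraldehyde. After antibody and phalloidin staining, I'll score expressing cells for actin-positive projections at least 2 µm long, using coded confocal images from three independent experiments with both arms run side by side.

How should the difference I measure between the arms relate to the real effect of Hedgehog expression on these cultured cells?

The comparison depends on whether anything besides the expressed protein differs between the arms. Lipofectamine is worth a thought, because cationic lipids disturb membranes and cytonemes are thin membrane projections. However, both arms receive the same amount of lipid and DNA at the same cell density, so any change it makes to the baseline is shared. To distort the comparison, it would have to affect Hedgehog cells differently from GFP cells, or push nearly all or none of the cells to form projections. Neither is likely at this ordinary dose, particularly as you are scoring two days later, on cells that have been resuspended and have extended fresh projections on the slide.

The rest of the design supports a fair measurement. Glutaraldehyde helps preserve these fragile structures, which formaldehyde alone tends to break, and phalloidin gives you the same scoring criterion in both arms. Restricting the count to expressing cells stops untransfected cells from diluting the effect, while coded images and parallel runs control for scoring bias and day-to-day variation. Calculate the Hedgehog minus GFP difference within each experiment and treat the three experiments as your replicates.

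The difference you measure should therefore be a fair estimate, within sampling error, of the real effect of Hedgehog expression on the share of S2 cells carrying cytonemes under these culture conditions.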